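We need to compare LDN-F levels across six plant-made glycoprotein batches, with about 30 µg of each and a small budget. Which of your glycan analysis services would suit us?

I don't run an analysis service, but I'd ask a glycomics core for MALDI-TOF profiling of released N-glycans. It is usually the cheapest mass spec option and gives relative abundances suitable for comparing batches. About 10 µg each is often enough. Have all six processed together, with one in duplicate, and specify PNGase A after protease digestion, because PNGase F misses glycans with plant core α1,3-fucose.

The catch is that mass alone cannot distinguish GalNAc from GlcNAc, or antenna fucose from core fucose, so ordinary plant glycans can pass for LDN-F. Ask for spectra before and after combined β-N-acetylglucosaminidase and β-N-acetylhexosaminidase digestion, which removes unfucosylated antennae. Fucosylated GlcNAc, a side product FucT9a can give, also survives but is 203 Da lighter than LDN-F, so count it separately. Digest at least one batch per fucosyltransferase, and all six if the peaks prove to be mixtures. MS/MS or an α1,3/4-fucosidase digest can confirm antenna fucose. Tell the facility your plant line and buffer.

If you only need to rank batches of the same protein and can get an anti-LDN-F antibody, an ELISA is cheaper. Coat twofold dilutions from about 2 µg/ml, normalize to a parallel anti-tag or anti-protein ELISA, and include protein lacking LDN-F. That takes roughly 2 µg per batch, and you could then send just the highest and lowest for MALDI. Don't rank by loss of soybean agglutinin binding, since antennae lacking GalNAc also fail to bind.

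Glycopeptide LC-MS/MS is worth the extra cost if you need results for each site or your preparations are impure, since contaminating glycoproteins contribute to released profiles. Whichever you choose, keep half of each sample frozen for repeats.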